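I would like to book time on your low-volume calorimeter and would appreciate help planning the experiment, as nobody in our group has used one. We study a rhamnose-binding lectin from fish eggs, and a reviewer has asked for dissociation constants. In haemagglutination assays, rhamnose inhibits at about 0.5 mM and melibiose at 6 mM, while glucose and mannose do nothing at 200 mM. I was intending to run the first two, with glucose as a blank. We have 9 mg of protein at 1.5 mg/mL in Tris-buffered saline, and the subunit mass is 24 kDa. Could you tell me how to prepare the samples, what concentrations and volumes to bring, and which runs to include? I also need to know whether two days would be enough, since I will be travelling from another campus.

Two days should be enough, and so should 9 mg. Your inhibition data suggest weak binding, so we would use a large excess of sugar and fix the number of sites during fitting. This gives usable dissociation constants, but no measured stoichiometry and less certain enthalpies. Bring the sequence if you have it, as these lectins usually have two or three binding domains per subunit.

Concentrate the protein to about 3 mg/mL (125 µM subunit), trying a small portion first. If it precipitates, your present 62 µM may suffice. Dialyse overnight against two 1 L changes of your Tris-buffered saline, and dissolve all sugars in the final dialysate, because mismatched buffer can swamp the binding heat. Spin the protein, measure A280, confirm that it still agglutinates, and transport it on ice. Each fill takes about 300 µL, so expect eight runs after losses. Bring 1 mL each of 200 mM L-rhamnose, melibiose and glucose, plus 100 mL of dialysate.

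Start with 20 mM rhamnose or 100 mM melibiose in the syringe. At 25 °C, use one discarded 0.4 µL injection followed by eighteen of 2 µL, 150 seconds apart. The cell reaches about a sixth of the syringe concentration, ideally five to ten times Kd, so adjust after the first run.

The blanks you subtract are each sugar into buffer at the matching concentration, since dilution heats will be substantial. Run glucose into protein once, at 100 mM. It will probably be negative, but haemagglutination inhibition only tests the sites that hold red cells, and a free sugar could bind elsewhere. If it gives saturable heat beyond its blank, repeat with 20 mM rhamnose in both cell and syringe, where binding at a separate site should persist.

Allow 75 to 90 minutes per run with cleaning. Spend the first day on rhamnose and melibiose pilots, their blanks and any adjustment, and the second on replicates (ideally reaching three each) and glucose with its blank. If melibiose is too weak to fit directly, titrate rhamnose into protein with about 10 mM melibiose in both cell and syringe, and calculate its Kd from the competition. Keep the spent protein, which can usually be reused after dialysis.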